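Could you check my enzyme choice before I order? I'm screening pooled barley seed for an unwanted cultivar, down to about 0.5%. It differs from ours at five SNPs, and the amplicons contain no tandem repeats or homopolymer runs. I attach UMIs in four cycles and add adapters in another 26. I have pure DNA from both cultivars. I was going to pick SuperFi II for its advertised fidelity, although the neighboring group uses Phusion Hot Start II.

Go ahead with SuperFi II. Choosing by fidelity becomes unreliable when the readout is the length of a short tandem repeat. Strands can then realign by a whole repeat unit, and a slip during barcoding can end up as a family's consensus. For that work, you would need to compare enzymes directly for stutter. Your amplicons have no repeats on which this could happen. A false signal would be a miscopied base, which is just what fidelity describes.

I would use the ordinary workflow.

1. Prepare libraries from your pools, both pure cultivars, a 0.5% mixture and a water blank.
2. Use enough DNA to recover several thousand original molecules per site, so that a 0.5% contaminant is represented many times.
3. Group reads by UMI and call a consensus wherever at least three reads are available.
4. At each SNP, calculate the share of families carrying the unwanted cultivar's base.
5. Confirm that the mixture stands clear of the background in your own pure cultivar, then look for agreement across the five sites in each pool.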